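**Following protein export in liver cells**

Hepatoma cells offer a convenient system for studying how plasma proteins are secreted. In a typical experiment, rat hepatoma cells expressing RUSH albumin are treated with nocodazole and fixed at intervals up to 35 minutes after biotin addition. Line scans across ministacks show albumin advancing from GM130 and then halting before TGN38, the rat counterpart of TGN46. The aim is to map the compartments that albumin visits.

A map drawn at this stage might wrongly omit the trans-Golgi network (TGN), even if most Golgi albumin is already there. The fluorescence centre is Σfᵢxᵢ, where fᵢ is the fraction at position xᵢ. If 40% lies at the cis face (0) and 60% in the TGN (1), the centre falls at 0.6, where there need be no albumin at all. Line-scan peaks behave similarly, and measuring more stacks cannot remove the bias. Such mixtures are expected because biotin release is effectively irreversible and the ER keeps supplying cargo.

The most valuable change is a longer chase. Continue for at least 60 minutes, choosing an endpoint when the ER has emptied but Golgi fluorescence is still measurable. Cycloheximide limits fresh synthesis, although existing albumin must still drain.

Include galactosyltransferase as a trans-Golgi landmark, and ask whether albumin first matches and then overtakes it. Examine stacks individually, since broadened profiles suggest several pools.

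Next, perform immunogold electron microscopy on cells fixed during the halt. Orient stacks with GM130 and recognise the TGN as the tubulovesicular region beyond the final cisterna, because one marker may miss subdomains. Report the percentage of gold in each cisterna and the TGN across more than 15 stacks. Peaks at both ends reveal a misleading average.

Finally, give the reporter a furin site that yields a clear size shift, and immunoblot lysate and medium over time. Furin resides mainly in the TGN, so mostly intact cellular protein with exclusively cleaved secreted protein supports passage. Cleavage alone is insufficient, as furin also occurs downstream. Intact protein in the medium may reflect bypass, incomplete cleavage or lysis.

Accept TGN passage when imaging, ultrastructure and processing agree. The evidence comes largely from HeLa cells, influx is only the probable cause of the plateau, and laboratories report mixed results. Test the explanation in the liver cells themselves.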